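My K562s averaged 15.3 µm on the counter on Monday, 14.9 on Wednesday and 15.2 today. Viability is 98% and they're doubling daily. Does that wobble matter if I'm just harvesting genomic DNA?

No, that wobble doesn't matter, so go ahead and harvest. A spread of 0.4 µm is under 3%, which is ordinary variation from focus, sampling and time since feeding. Around 15 µm, 98% viability and daily doubling all describe healthy K562s.

For a standard spin column, 1 to 2 million cells washed once in PBS is plenty. K562s are near triploid, so stay below the kit's maximum input, and include RNase A if you'll quantify by absorbance. If you aren't extracting today, freeze the drained pellet at -20 or -80 °C.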